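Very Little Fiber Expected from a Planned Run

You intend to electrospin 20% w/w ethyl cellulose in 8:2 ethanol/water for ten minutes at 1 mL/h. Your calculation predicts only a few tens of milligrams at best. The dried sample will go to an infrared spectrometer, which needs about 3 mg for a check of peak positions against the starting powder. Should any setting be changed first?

No change is needed, because the planned run covers the few milligrams required. Low feed is a real obstacle when a job calls for grams of fiber or for pores. In that case, test a short downward run at 150 mL/h, where this recipe, made with the 9–11 mPa·s grade, spins steadily despite possible instability at 10–30 mL/h. A check of the polymer's peak positions gains nothing from extra mass or porosity. Keep the pump at 1 mL/h, dry the deposit thoroughly and record the spectrum.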